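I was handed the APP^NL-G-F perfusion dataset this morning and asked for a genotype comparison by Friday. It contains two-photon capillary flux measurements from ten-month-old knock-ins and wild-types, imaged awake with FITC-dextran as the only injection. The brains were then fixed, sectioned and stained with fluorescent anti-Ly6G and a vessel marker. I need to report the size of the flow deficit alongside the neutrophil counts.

Anti-Ly6G makes me pause, because injecting even a labelling dose can raise flow in amyloid mice and leave wild-types unchanged, probably by loosening stuck neutrophils. Reports are few and mixed, so anyone labelling in vivo should check flow before and after dosing. Here, though, the antibody only touched fixed sections, so it cannot have altered the recordings. I need no calibration or correction. I will average flux within each mouse, calculate one minus the ratio of knock-in to wild-type means, and report that deficit with its confidence interval beside the counts.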